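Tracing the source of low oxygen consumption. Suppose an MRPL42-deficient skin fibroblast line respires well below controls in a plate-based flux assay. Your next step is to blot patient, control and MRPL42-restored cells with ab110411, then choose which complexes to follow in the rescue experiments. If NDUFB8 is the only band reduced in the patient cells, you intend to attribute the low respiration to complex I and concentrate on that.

**What goes wrong:** This approach drops a deficient complex from the investigation. These fibroblasts have low complex IV activity, yet the cocktail's marker, MT-CO2, looks normal and does not change when MRPL42 is restored. Basal oxygen consumption cannot identify the affected complexes either.

**What to do:** Measure complex IV enzyme activity in all three lines before assigning the respiratory defect. Also probe their lysates for COX4, keeping it apart from the neighboring NDUFB8 band by membrane or channel. Quantify within the linear range against total protein, and express COX4 and MT-CO2 relative to control. Expect COX4 to be low in the patient cells and to return to normal with MRPL42 restoration.

**How to read the rescue:** A normalized COX4 band does not prove complete recovery, since the wider set of subunits and basal respiration recover only partly. Judge complex IV function from its activity, and carry both complexes I and IV forward into the rescue experiments.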